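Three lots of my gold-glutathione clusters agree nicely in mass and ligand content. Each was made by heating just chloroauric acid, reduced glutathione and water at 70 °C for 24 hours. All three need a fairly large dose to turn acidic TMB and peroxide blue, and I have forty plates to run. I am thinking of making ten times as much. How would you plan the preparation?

Your lots all grew near pH 2, which sacrifices most of the attainable activity without showing in mass or ligand measurements. Scaling up would only supply more slow catalyst. First split a fresh mixture, adjust one half to pH 10 with NaOH, and then heat both. After purification, match their gold concentrations and measure initial rates at 652 nm, subtracting a cluster-free blank. Both assays should remain near pH 3. Expect the alkaline preparation to be roughly thirtyfold faster, but that estimate has little replication, so let your own rates determine how much you make.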